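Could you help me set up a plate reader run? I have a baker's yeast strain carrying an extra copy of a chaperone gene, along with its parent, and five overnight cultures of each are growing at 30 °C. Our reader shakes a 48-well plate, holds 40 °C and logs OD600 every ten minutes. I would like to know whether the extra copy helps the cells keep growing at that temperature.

Most people would compare one run's curves, but a real advantage can stay invisible for a day or two, possibly because both strains still use components made at 30 °C. Run about seven consecutive plates at 40 °C instead. Every 24 hours, measure each culture within the reader's linear range and seed its own well of fresh medium at OD600 0.1. Keep going even if the early curves overlap. Once both strains' daily endpoints level off, compare those endpoints by a two-sided Welch's t-test, using one average per lineage.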